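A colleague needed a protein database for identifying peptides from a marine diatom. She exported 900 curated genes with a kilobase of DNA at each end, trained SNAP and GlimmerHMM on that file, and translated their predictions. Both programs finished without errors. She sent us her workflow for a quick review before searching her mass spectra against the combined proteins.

These proteins come from predicted exons, which compete against an intergenic model learned from the training flanks. Flank length can matter as much as gene count. A kilobase may cost SNAP up to roughly ten points of exon accuracy while leaving GlimmerHMM unharmed, and missed exons can mean unidentified peptides. Evidence across genomes is limited, so she should check before searching. She should retrain both programs on the same genes with 250, 500 and 1,000 flanking bases, compare exact exon matches within withheld curated genes, and translate each program's best run.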